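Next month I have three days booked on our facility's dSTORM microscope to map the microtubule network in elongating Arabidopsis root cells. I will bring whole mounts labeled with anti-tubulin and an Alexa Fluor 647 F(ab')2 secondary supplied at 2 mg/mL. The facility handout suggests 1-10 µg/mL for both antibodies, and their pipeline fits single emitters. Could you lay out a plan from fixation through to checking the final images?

Spend your first day finding the secondary concentration, which may be only 0.04-0.1 µg/mL. The handout's range suits animal cells but can make root reconstructions fail outright. Root walls keep the target largely beyond TIRF's reach, and the deeper light you need excites dye above and below focus in already autofluorescent tissue. Heavy labeling also leaves too many neighboring dyes on together. A confocal preview will not reveal either problem.

**Prepare the roots.** After fixation and a gentle wall digestion, quench for 20 minutes in 1 mg/mL sodium borohydride. Use roughly 1 µg/mL primary throughout.

**Vary the secondary.** Make your main batch at 0.04 µg/mL, a 1:50,000 dilution, with others at 0.02, 0.1 and 0.4 µg/mL. Give each three hours at 37°C before washing and postfixing. Support for these low amounts is limited and findings differ between labs, so bring a slide stained by the handout as your own check.

**Acquire the movies.** Include beads to correct drift, and illuminate slightly under the critical angle. Take 20,000-30,000 frames at around 20 Hz, aiming for two to three frames per blink.

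**Score each batch.** Compute σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²). In this expression, σ is localization precision, N is the photon count per event, a is pixel size, s is the standard deviation of the point spread function, and b is background noise in photons per pixel. Dropping the background term would flatter the haziest slides.

**Make your choice.** Take the lowest σ among batches with unbroken filaments. Foggy frames and colliding blinks call for less secondary. Clean blinks on fragmented filaments suggest too little secondary or structural damage.

**Validate the images.** Superimpose about 30 isolated, point-like clusters. Their full width at half maximum should be near 2.35σ, and about 40 nm is attainable. Look for microtubule widths of 50-60 nm and distinct neighbors about 70 nm apart, then use the remaining days for mapping.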